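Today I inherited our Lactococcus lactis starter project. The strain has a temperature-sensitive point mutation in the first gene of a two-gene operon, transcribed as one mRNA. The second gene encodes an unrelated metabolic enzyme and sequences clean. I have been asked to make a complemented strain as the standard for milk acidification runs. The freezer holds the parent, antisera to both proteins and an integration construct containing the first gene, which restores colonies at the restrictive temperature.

Those colonies tell me only that the cells can live. Because the enzyme is translated from the mutated message, altered RNA decay or translation could have lowered it too, however unrelated its job. If so, the freezer construct might give me a slow standard, and poor starters would look acceptable beside it.

My main decision is therefore to clone both genes intact, with their original order and spacing. I will keep the promoter that already rescues. Disabling the enzyme to limit its dose would preserve any shortage of activity.

I don't know that this allele lowers the enzyme, and I can't infer that from other loci. I will blot independent cultures of the parent, the mutant and both complemented versions, harvesting after the temperature shift but before the mutant dies. Each enzyme band gets divided by its loading control, then by the parent's ratio. If the value stays low with one gene and recovers with two, the mutation affects both.

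Finally, I will compare acidification curves with the parent's. To see whether surplus does harm, I will give the parent zero, one or two copies, using empty insertions at the same sites as controls.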